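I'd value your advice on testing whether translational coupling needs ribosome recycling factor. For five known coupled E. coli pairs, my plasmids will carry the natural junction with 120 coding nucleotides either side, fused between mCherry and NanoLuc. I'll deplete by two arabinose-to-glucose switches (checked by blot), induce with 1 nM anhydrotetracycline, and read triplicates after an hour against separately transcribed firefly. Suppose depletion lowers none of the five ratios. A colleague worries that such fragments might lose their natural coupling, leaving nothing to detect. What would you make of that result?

Let's draw the junction and ask what coupling needs. Usually it takes a ribosome arriving at the upstream stop, a nearby start with its Shine-Dalgarno sequence, and sometimes a hairpin that the arriving ribosome opens. These generally sit within a few dozen nucleotides. We keep 120 on each side, and the in-frame mCherry fusion delivers ribosomes to the natural stop. A pair that relies on long-range RNA pairing could lose its coupling, but your colleague's explanation needs that to happen in every pair that would have responded. With five known coupled junctions, that is unlikely.

Next, could the ratio hide a fall? Depletion impairs translation generally, including firefly's, and dividing by firefly removes much of that shared effect. It won't cancel perfectly, because the transcripts differ. But if coupling required RRF, NanoLuc should suffer an additional, severalfold loss, and masking it would take an equally large bias the other way. A modest effect could disappear like this, but a requirement probably wouldn't. Reading mCherry, allowing for its maturation, gives us a check on the same transcript.

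Finally, could we be reading protein made while RRF was still plentiful? We induce after depleting and confirm the loss by blot, so most of the signal should be made with little RRF. Some remains, which limits our claim to the depletion we achieved.

I'd therefore take the result as good evidence that coupling at these five junctions doesn't need normal RRF levels, and so is unlikely to depend on RRF-driven recycling. To answer your colleague directly, we can put a premature stop upstream in each construct, well before the junction. We should expect NanoLuc to fall, confirming that it still depends on upstream translation. The result wouldn't tell us whether coupling works through re-initiation by the same ribosome or by opening the site to new ones.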